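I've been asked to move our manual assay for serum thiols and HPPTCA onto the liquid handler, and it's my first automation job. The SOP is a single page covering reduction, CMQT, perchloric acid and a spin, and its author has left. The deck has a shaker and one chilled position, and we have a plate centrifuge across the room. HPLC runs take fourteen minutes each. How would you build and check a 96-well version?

I'd build in a five-hour hold at room temperature after the acid, even if the SOP omits it. Thiols label in minutes, but leftover CMQT labels HPPTCA slowly in acid, so early wells would read low. The derivative should then keep for 48 hours, covering the 22 hours or so that a full plate takes to inject.

- Run the SOP manually first, reinjecting extracts hourly until HPPTCA levels off, then at 24 and 48 hours. These timings are for plasma, so confirm them in serum and again in plates.
- Keep the SOP's ratios, order and other timings. Use covered polypropylene plates, chill the waiting serum, and protect it from light. Keep HPPTCA stock dark at 4 °C for at most four hours.
- Check dispensing by weight, keeping transfers above about 5 µL. Aspirate serum slowly and confirm the hardware tolerates perchloric acid.
- Shake after each addition, starting near 800 rpm. Program a pause to seal and hold the plate, calibrators included, off the chilled position. Spin at around 3,000 g for 15 to 20 minutes, then transfer supernatant well clear of the pellet.
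- Test carryover with alternating blanks and high samples, run three QC levels on three days, and compare 20 to 40 sera with manual preparation. Aim for bias and CV within 15%.

Plot QCs against time since acidification, since averages hide drift. If HPPTCA is still rising in the early injections, lengthen the hold. Rehearse with dyed water before using serum.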